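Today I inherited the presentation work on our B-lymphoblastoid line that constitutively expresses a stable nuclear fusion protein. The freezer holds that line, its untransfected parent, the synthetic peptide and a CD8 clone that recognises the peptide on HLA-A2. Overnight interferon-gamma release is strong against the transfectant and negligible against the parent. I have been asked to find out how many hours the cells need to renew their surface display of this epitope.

The standard approach is a brief acid wash followed by recovery. Is there any reason to depart from it? There would be with a class II epitope. Those are considered resistant to a wash of one to three minutes, and I would use 20 minutes on ice at pH 3.1 to clear them, since timing them from gene induction can add days of lag.

My clone, though, is restricted by HLA-A2, which is class I. Whatever stays on class II is invisible to it. The ordinary short wash suits this job, and I have no reason to keep the cells in acid longer.

1. I will rinse the cells in PBS and resuspend them gently in cold citrate/phosphate buffer at pH 3.1 for two minutes.
2. I will stop the treatment with a large volume of complete medium and wash several times.
3. One portion will be fixed straight away. The rest will go back in the incubator next to an untreated flask, and I will draw from both at 2, 4, 8, 12 and 24 hours, continuing if recovery is incomplete.
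4. All portions will spend 10 minutes in 1% paraformaldehyde and 10 minutes in 0.2 M glycine before washing. Otherwise the cells would carry on recovering overnight with the clone.
5. I will plate 100,000 targets with 2,000 T cells and read interferon-gamma 18 hours later, including a peptide dilution series to show that the response has room to rise.
6. At each time I will take the parent-line signal away from both readings and divide the acid-washed result by the untreated one.

The routine controls still apply. The first portion should give a ratio close to zero, the recultured cells should remain viable, and washed cells given peptide should stimulate the clone. If those hold, I will report the time at which recognition is halfway back to the untreated level.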